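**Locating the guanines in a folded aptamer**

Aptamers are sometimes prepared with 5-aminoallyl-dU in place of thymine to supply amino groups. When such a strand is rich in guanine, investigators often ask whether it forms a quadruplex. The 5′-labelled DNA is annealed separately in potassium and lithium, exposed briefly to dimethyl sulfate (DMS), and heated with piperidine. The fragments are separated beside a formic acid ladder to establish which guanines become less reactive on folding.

Interpretation must allow for cleavage at aminoallyl-dU (X) in both reactions. The formic acid lane displays A, G and X, and the DMS lanes display G and X. A reader who expects thymine-like gaps gives each X band the number of the next purine or guanine, and the error accumulates up the gel.

Prepare the ladder from the modified strand itself, and tabulate all expected bands. Loss of residue n yields a labelled fragment of n−1 nucleotides. Align the table with a distinctive cluster, then use the sequence to separate G from X. Following background subtraction and normalisation to total lane signal, calculate protection as 1 − (potassium intensity / lithium intensity). Exclude X, which does not report guanine accessibility and can make a neighbouring protected tract appear exposed.

This behaviour rests on limited qualitative evidence from enzymatically prepared DNA. It can be checked with a thymine-containing copy, which should lack the additional bands. It should be confirmed for chemically synthesised strands and should not be assumed for conjugated aminoallyl groups or other C5 substituents.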